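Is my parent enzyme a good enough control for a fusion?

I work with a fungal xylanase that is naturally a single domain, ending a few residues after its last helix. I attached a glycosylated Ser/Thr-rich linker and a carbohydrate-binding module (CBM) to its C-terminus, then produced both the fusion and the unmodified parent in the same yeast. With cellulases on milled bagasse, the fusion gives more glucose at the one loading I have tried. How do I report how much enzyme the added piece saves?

Yes, the parent is the right control, and an ordinary comparison of two dose curves will answer your question.

Controls become a concern when someone deletes a CBM and leaves its glycosylated linker attached. That leftover can make the enzyme worse on biomass than the bare catalytic domain, so the CBM looks more valuable than it is. Your parent has no such tail. It also ends at its natural terminus, so there is no artificial cut to worry about. You can go ahead as follows.

1. Measure both melting temperatures and choose a hydrolysis temperature well below the lower one, so that unfolding does not decide the outcome.

2. Determine molar concentrations and measure activity per mole on isolated xylan as well as bagasse. Load by moles, since the fusion is heavier and activity units on a model substrate need not predict performance on biomass.

3. Hold the cellulase mixture constant and titrate each xylanase across at least a hundredfold range, with plenty of points at the low end.

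4. At a fixed time, interpolate the dose of each protein that gives the same glucose release.

5. Divide the parent's dose by the fusion's dose. A ratio of two would mean that the fusion does the job with half as many molecules.

6. Repeat the calculation at several yields and estimate uncertainty from replicates. Be careful near the plateau, where small yield differences become large dose ratios.

7. Describe the result as the net benefit of adding the CBM with its linker. Measure it at the solids loading you intend to use, because the advantage can shrink at high solids.

The evidence on leftover linkers points both ways, and some may be neutral or helpful. If you ever want to use a linker-only version, check it against the parent first. Your present question needs only the two proteins you have.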